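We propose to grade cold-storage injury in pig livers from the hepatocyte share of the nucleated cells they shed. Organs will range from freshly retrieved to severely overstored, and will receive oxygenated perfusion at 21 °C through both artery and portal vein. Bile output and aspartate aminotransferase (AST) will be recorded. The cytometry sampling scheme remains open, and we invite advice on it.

Review: The proposal uses surviving, detached cells to report on a very wide range of damage. Such a signal can turn downwards at the severe end, where cells may disintegrate before collection or come away only after it.

Rat livers show this pattern, though its mechanism is unresolved. Their first effluent can carry a hepatocyte share about eight times smaller after severe storage injury than after moderate injury. In pigs this is only a suspicion, but if it holds, early sampling would place your overstored organs among the better ones.

Badly injured rat livers yield intact hepatocytes later, so make perfusate accumulated across the whole recirculation your leading candidate, and validate it. Pilot fresh, moderately injured and severely injured pig livers, holding duration and pressure limits constant. From each, collect the initial effluent, the mixed perfusate after three hours, and a final flush. The rat volumes, 100 ml diverted and about 400 ml recirculated, will need scaling. Adopt a fraction only if it orders all three groups correctly, with shares that rise with AST and fall with bile output.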